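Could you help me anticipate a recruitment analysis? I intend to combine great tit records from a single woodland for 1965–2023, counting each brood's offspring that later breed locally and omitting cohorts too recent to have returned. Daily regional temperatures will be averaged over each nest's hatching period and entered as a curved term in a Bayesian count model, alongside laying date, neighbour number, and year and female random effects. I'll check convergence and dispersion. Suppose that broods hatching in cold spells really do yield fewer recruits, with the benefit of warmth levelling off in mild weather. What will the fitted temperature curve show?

You would expect predicted recruitment to be lowest for broods hatching in the cold, to climb as temperature rises, and to flatten in mild conditions.

What could undo that reading is variation between years. A cold spring might happen to precede a hard winter or a poor beech crop, so that a whole cohort recruits badly for reasons unrelated to hatching weather. Your year effect absorbs such shared fortunes and stops the broods of one bad year from counting as independent evidence. Broods within a spring also hatch over several weeks and meet temperatures that differ by a few degrees, giving the model plenty of comparisons within years, while laying date accounts for the general seasonal decline. For year differences to dictate the curve, they would have to track temperature consistently and outweigh those comparisons. With many broods in each of nearly sixty seasons, that is unlikely.

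The expected shape therefore holds. Plot predicted recruits per brood against hatching temperature, with laying date and neighbour number at typical values, and you should see a rise from the cold end that eases into a plateau. The credible band will be narrowest at common temperatures and wider at the extremes, where a slight bend would mean little. The curve's height will represent local recruits, and its rising portion will show the cost of hatching in a cold spell.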